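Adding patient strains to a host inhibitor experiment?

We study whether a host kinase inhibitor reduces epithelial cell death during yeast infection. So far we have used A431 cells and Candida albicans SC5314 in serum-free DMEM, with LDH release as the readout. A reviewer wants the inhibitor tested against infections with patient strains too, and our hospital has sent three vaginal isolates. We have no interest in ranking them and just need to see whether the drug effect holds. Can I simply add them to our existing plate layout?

Change the infection medium to RPMI-1640 first. SC5314 is exceptionally willing to form hyphae, which is why DMEM has served you well. Most vaginal isolates stay as yeasts or stubby germ tubes in it when serum is absent. Since hyphae and candidalysin cause the injury, your vehicle wells could show almost nothing for the drug to reduce. You might conclude that protection is peculiar to SC5314, with a perfectly good positive control to reassure you.

Here is how I would run it.

1. Plate roughly 50,000 A431 cells per well in 96-well format, preferably in RPMI with 10% serum, and let them reach confluence.
2. Leave them overnight in RPMI without serum.
3. Next morning, change to 100 µL of serum-free, phenol red-free RPMI containing drug or vehicle at twice the final concentration.
4. Prepare the yeasts in serum-free, phenol red-free RPMI too. You want one per 100 host cells, so 50,000 cells get 100 µL at 5,000 yeasts/mL. Include SC5314, and give uninfected wells medium alone.
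5. Allow 24 hours at 37°C with 5% CO₂. Check under the microscope for hyphae and intact uninfected monolayers.
6. Give the plate a gentle spin and collect supernatant for LDH.
7. From the vehicle wells, work out 100 × (isolate − uninfected)/(SC5314 − uninfected). Something around 10–30% is ordinary, so plan your replication for a smaller signal than you are used to.
8. For each isolate, compare drug with vehicle after subtracting the matching uninfected value, and repeat in independent experiments.

Try it without drug first, and make sure each isolate reliably beats background. The evidence for this medium choice is narrow, and the DMEM damage failure is not well documented, so a few parallel DMEM wells are worthwhile. The low dose is workable but may not be optimal, and nobody should assume that more yeast would fix DMEM.

Also resist putting serum back. It contributes LDH of its own and makes even weakly filamenting isolates grow as hyphal clumps.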